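Detergent partitioning is meant to reveal whether a protein carries a lipid anchor, which pulls it out of water and into a detergent layer. When an anchored protein aggregates, however, some stays in the water and seems anchorless, probably because the lipid is tucked inside the clump.

Something similar affects nanoparticles bearing a few binding groups on polymer tethers. If the surrounding coat is as long as the tethers, little protein attaches, probably because neighbouring chains cover the groups. In both cases, something present behaves as though it were missing.

Exercise.

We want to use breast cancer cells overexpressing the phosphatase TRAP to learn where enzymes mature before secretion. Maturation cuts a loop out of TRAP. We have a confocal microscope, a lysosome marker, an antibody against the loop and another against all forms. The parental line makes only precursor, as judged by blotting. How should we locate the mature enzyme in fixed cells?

Solution. With these reagents, the product can be recognised only by a failure to bind. But binding also fails when a site is out of reach. Like the lipid or the tethered group, the loop could be covered, here by folding or a partner. Precursor would then pass for mature enzyme, and we might place maturation too early in the pathway.

Vesicles do stain for total TRAP without staining for the loop in cells with no detectable cleaved form, probably through such masking. So confirm the parental line's status on a reducing blot, then stain and image both lines identically. Compare the gap between the stains over at least three independent cultures. If it appears only alongside cleavage, confirm the assignment by blotting isolated vesicles. If parental cells show it too, leave the form unassigned.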